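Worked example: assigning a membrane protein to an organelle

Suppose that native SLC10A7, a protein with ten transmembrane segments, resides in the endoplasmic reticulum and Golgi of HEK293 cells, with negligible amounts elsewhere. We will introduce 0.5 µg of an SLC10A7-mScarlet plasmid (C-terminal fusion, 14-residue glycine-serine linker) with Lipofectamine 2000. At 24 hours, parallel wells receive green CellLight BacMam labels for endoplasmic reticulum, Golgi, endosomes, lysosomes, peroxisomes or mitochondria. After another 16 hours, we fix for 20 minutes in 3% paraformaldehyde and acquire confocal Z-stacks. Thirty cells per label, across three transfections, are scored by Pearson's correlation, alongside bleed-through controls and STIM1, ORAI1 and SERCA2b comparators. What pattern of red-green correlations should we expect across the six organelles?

I'm imaging a fusion protein, so I first wonder whether mScarlet could redirect it. A tag of about 26 kDa can mask a terminal sorting signal, but this one is monomeric and sits on a flexible linker, and nothing given suggests that SLC10A7 needs a free C-terminus. It would have to reroute a substantial share of the protein to change the ranking, which seems unlikely.

I also consider 40 hours of overexpression, since turnover could leave some acid-tolerant mScarlet in lysosomes. A few red puncta might lift that correlation slightly, but they should not outweigh the continually replenished resident pool. Excess multipass protein is more likely to accumulate in the endoplasmic reticulum, shifting the balance between its two native compartments.

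Finally, the reticulum runs close to other organelles, and endosomes crowd around the Golgi. Confocal blur will therefore give some positive correlation without shared residence, although their different shapes should remain distinguishable in Z-stacks.

I expect the highest correlations with the endoplasmic reticulum and Golgi, and clearly lower ones with endosomes, lysosomes, peroxisomes and mitochondria. Neither leading value should reach one, because each marker covers only part of the red signal, and the other four need not be zero.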